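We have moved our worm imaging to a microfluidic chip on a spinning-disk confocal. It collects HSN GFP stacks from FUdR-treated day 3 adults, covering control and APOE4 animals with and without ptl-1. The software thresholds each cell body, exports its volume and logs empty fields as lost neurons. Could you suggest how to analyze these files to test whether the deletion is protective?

Your threshold depends on GFP brightness, which both APOE4 and ptl-1 deletion reduce. The deletion also enlarges the apparent soma without increasing bagging. Instead, trace proximal axons blind and compare the fractions with extra right-angle turns, atypical diagonal stretches or anterior hooks. These resemble guidance errors but accumulate in adults, which L4 images can check. Tally blebbing, beading and loss separately, confirming absence independently of GFP. The criteria rest on limited epifluorescence work, so verify that your confocal scores rank genotypes as bagging does in unsterilized siblings.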